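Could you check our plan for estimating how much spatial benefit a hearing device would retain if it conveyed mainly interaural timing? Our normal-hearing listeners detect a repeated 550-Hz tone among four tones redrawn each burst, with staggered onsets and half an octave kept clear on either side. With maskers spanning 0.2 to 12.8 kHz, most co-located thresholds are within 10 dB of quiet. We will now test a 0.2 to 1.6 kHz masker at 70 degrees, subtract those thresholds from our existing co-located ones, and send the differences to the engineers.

Add a co-located condition with the 0.2 to 1.6 kHz masker before you send anything. Its threshold could be roughly 20 dB above your existing baseline. Your subtraction would then understate the benefit by that amount and could make a useful cue appear worthless.

A density correction will not repair this. Your usable width falls from five octaves to two, giving 10 log10(5/2), or about 4 dB. However, confining a few changing tones to the signal's neighborhood also makes it much harder to hear the signal as a separate sound, despite the clear band. I would proceed in this order.

1. Express all thresholds relative to each person's quiet threshold. Expect your best listeners to lose the most and the differences among listeners to narrow.
2. Obtain an energetic reference with four tones within a third of an octave of 550 Hz, at your usual level and timing. Treat it as the initial estimate of the new co-located threshold, and set staircase starts and limits above it. Allow 20 dB extra until it is available.
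3. Run both ranges at both positions, interleaved within listeners. Include a comparison with equal tones per octave, such as two in the narrow range and five in the broad range, to see what density contributes.
4. For each range separately, calculate release as co-located minus separated threshold.
5. Look for floor effects person by person. Most of your listeners have at most 10 dB of broadband masking to remove, whereas low-pass release could reach tens of decibels. A ratio of the two would therefore be a misleading measure of benefit retained.

Give the engineers both releases alongside their baselines. The 20-dB estimate is only loosely established, and more masking need not bring more release, so their decision should rest on your measured pairs.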